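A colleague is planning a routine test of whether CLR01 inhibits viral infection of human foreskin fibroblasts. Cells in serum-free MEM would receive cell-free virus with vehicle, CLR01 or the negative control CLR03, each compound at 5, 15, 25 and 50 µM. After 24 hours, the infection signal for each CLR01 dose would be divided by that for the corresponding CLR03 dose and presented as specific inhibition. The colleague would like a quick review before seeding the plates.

The main change is to remove CLR03 at 25 and 50 µM. In these cells and this medium, it lowers metabolic viability within a day above about 17 µM. CLR01 is tolerated at 50 µM, so equal concentrations stop being a fair comparison at the upper end. Because CLR03 is the denominator of the proposed ratio, any signal it removes would make CLR01 appear less inhibitory.

The revised procedure has five steps.

1. Keep vehicle and both compounds at 5 and 15 µM. These are equal, tolerated doses, and they will carry the claim of specificity.

2. Keep CLR01 at 25 and 50 µM, with corresponding vehicle wells. There is no need to shorten the active compound's range to suit the control.

3. Prepare parallel wells under the same conditions, and at 24 hours read MTT and count nuclei. An infection readout can look normal while viability is falling, so it cannot do this job.

4. Confirm that the remaining CLR03 wells resemble vehicle in viability, cell number and infection signal. Inhibition by CLR01 at those same doses then supports a specific effect.

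5. Express the two high CLR01 doses relative to vehicle, and say in the legend that they have no other control. Do not divide them by the 15 µM CLR03 value and call that a match.

Adding serum to save the original layout would be a mistake, because 20% fetal calf serum stops CLR01 from acting against the virus. The exposure should also stay at one day. These fibroblasts tolerate 50 µM CLR01 for five days, but the CLR03 limit cannot be assumed to last that long, and a change of duration, medium or cells would call for checking both compounds first.

With the two high control doses removed and the viability wells added, the experiment should go ahead.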